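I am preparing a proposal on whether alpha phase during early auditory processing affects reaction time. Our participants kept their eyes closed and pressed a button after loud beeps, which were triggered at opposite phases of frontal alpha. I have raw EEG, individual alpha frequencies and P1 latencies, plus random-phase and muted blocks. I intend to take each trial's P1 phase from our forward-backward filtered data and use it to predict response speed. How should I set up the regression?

Fix the predictor first. Forward-backward filtering can bring opposite conditions within a few tens of degrees by P1, even when onset phases look perfect. The likely cause is later evoked activity leaking backward, so your phase variable could partly encode response size, which may itself predict speed. Do not discard converging trials as targeting failures.

Instead, take each trial's raw EEG ending at P1 and compute its Fourier transform. Remove negative frequencies and double positive ones. Multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times that person's alpha frequency. After inversion, the final sample's angle is your predictor, φ. Repeat with windows ending at onset to assess targeting.

Then fit RT = b0 + b1 cos φ + b2 sin φ, with participant random effects, and test b1 and b2 jointly. Because causal estimates lag, interpret any effect as relating to the incoming rhythm's trajectory.

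Leakage and true resetting have not been cleanly separated. Add your mean random-phase response to the muted trials and run both analyses to see whether convergence appears without any reset.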